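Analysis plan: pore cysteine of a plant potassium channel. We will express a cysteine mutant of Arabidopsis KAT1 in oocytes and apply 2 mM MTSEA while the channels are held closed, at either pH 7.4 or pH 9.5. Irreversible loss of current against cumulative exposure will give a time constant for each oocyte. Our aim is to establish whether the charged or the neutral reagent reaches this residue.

We will also test 0.1 mM at both pH values. Millimolar reagent can nearly saturate modification, possibly because the cysteine is exposed slowly. Tenfold less active reagent might then only double the time constant, and extra thiolate need not shorten it, so pH alone could mislead us.

Taking the charged fraction as 1/(1 + 10^(pH − 8.5)), we will fit τ = τmin × (1 + K/C) using each form's concentration C in turn, with the intercept τmin free. We will favor the form that orders all conditions along one rising line against 1/C, and use proportional scaling only if the intercept is negligible.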